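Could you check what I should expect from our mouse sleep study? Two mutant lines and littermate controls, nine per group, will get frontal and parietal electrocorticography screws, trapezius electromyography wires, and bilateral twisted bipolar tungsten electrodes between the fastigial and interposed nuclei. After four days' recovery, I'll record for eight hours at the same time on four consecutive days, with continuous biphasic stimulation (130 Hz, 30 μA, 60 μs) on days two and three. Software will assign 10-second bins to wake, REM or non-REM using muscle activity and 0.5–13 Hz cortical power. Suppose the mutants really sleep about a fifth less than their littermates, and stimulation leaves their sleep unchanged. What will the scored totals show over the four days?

The first thing I wonder is whether the pulses could fool the scoring on days two and three. The 130 Hz fundamental lies well above the cortical band, but it can fall within the muscle band, and a raised muscle baseline could turn sleep, especially REM, into apparent wake. For that, the artefact would have to rival the difference between sleeping and waking muscle activity.

Here the current is only 30 μA, and it returns between closely twisted tips, so the field falls steeply with distance. I roughly estimate spikes of tens of microvolts several millimetres away. The two 60 μs phases occupy only about 1.6% of each cycle, making the root-mean-square amplitude about an eighth of the peak, and filtering reduces such brief, balanced pulses further. That leaves perhaps a few microvolts, against waking muscle activity typically in the tens or more. Amplifier saturation or aliasing into the cortical band would need much greater pickup or poor filtering. I would inspect the raw traces as stimulation starts, but I wouldn't expect substantial misclassification.

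I also consider the four-day recovery, which is short enough that sleep may still be settling. That could produce some drift, but the littermates undergo the same surgery, so it would take a sizeable genotype-specific recovery effect to hide a 20% deficit. Comparing the unstimulated first and fourth days will reveal any drift.

I expect the scored totals to show both mutant lines sleeping about a fifth less than controls on all four days, with correspondingly more wake and no consistent step on days two and three. For illustration, if controls sleep five of the eight hours, mutants should score about four, with or without stimulation.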